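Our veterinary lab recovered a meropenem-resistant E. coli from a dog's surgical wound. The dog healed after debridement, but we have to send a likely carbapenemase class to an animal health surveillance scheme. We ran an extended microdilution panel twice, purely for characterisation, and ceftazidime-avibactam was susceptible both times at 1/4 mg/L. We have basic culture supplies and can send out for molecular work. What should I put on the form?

For now, put "KPC, OXA-48-like, or ESBL/AmpC with porin loss likelier; metallo-β-lactamase less likely, not excluded".

Although avibactam has no effect on metallo-β-lactamases (MBLs), some bacteria with a functioning one still give low MICs. The probable reason is that broth with around 0.02 mM zinc leaves the enzyme short of its cofactor. Your duplicate panels would share that problem even with perfect controls. Susceptible carriers are absent from some collections and a sizeable minority in others, so any species needs a direct test.

1. Send it for PCR covering NDM, VIM and IMP, or buy an equivalent lateral flow kit. This step does most to settle your answer.
2. If you cannot get either, or a gene turns up despite the low MIC, measure activity. Prepare two broth suspensions, one containing 5 mM EDTA. Incubate a 10 µg meropenem disk in each for four hours, then lay both on a lawn of susceptible E. coli and incubate overnight.
3. Read the EDTA-free disk first. Only if it shows carbapenemase activity should you compare diameters. An increase of 5 mm or more with EDTA points to an MBL, although a serine carbapenemase in the same isolate can conceal it.
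4. Sequence a gene that shows no activity. A truncated NDM gene can be PCR-positive, and then zinc is beside the point.
5. If an MBL is found, label the susceptibility result unreliable and let the attending vet know.
6. If the enzyme works, you can explore the mismatch with replicate panels, unsupplemented and with zinc sulfate added at, say, 0.07, 0.12 and 0.17 mM. Include growth controls and reference strains. Requirements differ by strain and method, so staying susceptible does not clear the isolate.

Support for that last step is limited to a handful of isolates and systems. The supplemented broth is also unvalidated and may shift other drugs' MICs, so submit your standard values.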